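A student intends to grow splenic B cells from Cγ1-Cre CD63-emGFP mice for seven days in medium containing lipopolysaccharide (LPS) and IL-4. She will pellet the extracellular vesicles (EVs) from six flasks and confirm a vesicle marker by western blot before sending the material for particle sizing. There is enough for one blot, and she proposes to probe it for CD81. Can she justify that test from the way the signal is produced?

Start with what produces a band. Roughly, its strength depends on the number of vesicles loaded, the amount of marker on each, and the sensitivity of the antibody, with any background added on top.

It follows that a single marker makes a fair test only if a successful preparation from that culture condition normally carries a detectable amount. Otherwise, success and failure could both give an empty lane.

In these reporter cultures, that requirement fails for CD81 and CD63 when IL-4 is the sole stimulus. Only CD9 is then reliably detected, so one blots for CD9 beside a cell-free medium blank.

Now insert the student's condition. Her medium contains LPS as well as IL-4, and this combination gives strong CD9, CD81 and CD63. Whether the contrast with IL-4 alone reflects vesicle numbers, sorting or something else does not alter that outcome. A successful preparation should show CD81, and an empty lane would be a real reason to troubleshoot.

She should run the CD81 blot as proposed, under non-reducing conditions with her usual controls.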